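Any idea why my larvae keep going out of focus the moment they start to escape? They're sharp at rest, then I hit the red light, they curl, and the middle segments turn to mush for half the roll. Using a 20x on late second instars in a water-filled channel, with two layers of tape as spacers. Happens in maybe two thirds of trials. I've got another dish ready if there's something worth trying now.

Most likely the channel is too roomy, so when the larva curls into a C, its middle lifts out of the focal plane. A 20x has only a few microns of depth of field, so it doesn't take much. For the next dish, I'd try the following in order:

- Make the channel slightly shallower. Try one layer of tape if yours is thick, or swap one layer for something thinner. The coverslip should just touch the larva without widening it. Office tape is only about 0.06 mm thick, so if two layers of that are your entire depth, don't go lower.
- If you can't adjust the depth, pick a slightly larger larva or use a narrower channel. Leave some room to bend, since they need that to roll.
- Secure both ends of the coverslip and wick off excess water. A floating coverslip sits above the spacers, and the larva can push it up.
- Focus for the roll. Give a one or two second test pulse, focus on the middle segments while they're curled, then rest the animal for a minute before recording.

Before remounting, look at one bad movie. If the head and tail stay sharp while the middle blurs, it's lifting. If the channel edge or dust on the glass blurs too, the chamber is moving and needs clamping. If the blur is streaked along the direction of movement and worst in the fastest frames, it's motion blur, so cut the exposure to about 5 to 10 ms and raise the gain.

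Try three or four larvae. If rolling slows or stalls, you've gone too tight. In that case, go back to two layers and switch to a 10x, whose lower numerical aperture gives you much more depth of field while still resolving individual muscles.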